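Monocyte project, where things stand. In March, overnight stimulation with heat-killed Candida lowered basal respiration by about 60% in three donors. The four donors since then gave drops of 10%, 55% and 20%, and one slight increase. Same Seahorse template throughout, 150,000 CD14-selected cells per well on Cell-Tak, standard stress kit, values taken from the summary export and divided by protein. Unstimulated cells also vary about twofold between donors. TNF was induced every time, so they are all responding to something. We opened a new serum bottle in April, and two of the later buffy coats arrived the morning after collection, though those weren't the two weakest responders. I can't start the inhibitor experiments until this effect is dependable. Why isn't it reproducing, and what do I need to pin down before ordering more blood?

My first suspect is the serum, because it changed between the consistent and inconsistent runs, particularly if it was a new lot or heat-inactivated differently. Serum affects baseline activation and yeast opsonisation, and TNF can be induced even when uptake differs. That said, three donors may simply have overstated a variable effect.

I'd pin down these, in order:

1. Check the serum lot and treatment. Compare March and April serum on the same donor's cells, or try another lot if none remains, then reserve one for the project.

2. Check the normalisation today. Yeast can contribute protein, and stimulated monocytes clump and wash off, so dividing by protein can create or hide a drop. Compare raw OCR, protein and post-rotenone/antimycin values for all seven donors. If the March effect appears only after division, it may be an artefact. In future, count monocyte nuclei and include yeast-only wells. The export also subtracts the post-rotenone/antimycin rate, which prior FCCP can inflate in macrophages infected with mycobacteria, probably through an oxidative burst. Candida may not do this, but if that rate is high in your strongest responders, compare wells with and without FCCP. If their final rates differ, subtract each condition's FCCP-free rate to get basal respiration.

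3. Standardise the Candida. A new preparation, clumping or repeated thawing changes the effective dose. Freeze single-use aliquots of one counted batch, vortex well, and compare 0.5, 1 and 3 yeast per monocyte.

4. Measure viability and purity. A 60% fall could partly reflect dying monocytes, so check viability after stimulation as well as after selection. Delivery delay doesn't fit your weakest responders, and twofold baseline variation between donors is ordinary.

If the reanalysis doesn't explain it, cross old and new serum with old and new Candida, as available, on one plate per donor. Use frozen cells if you have them, ideally including a March donor, or order just two buffy coats and freeze the surplus. An effect that follows a reagent gives you the fix, while one that follows the donor points to biology or cell preparation.

I'd start inhibitors once the same donor's cells give a similar drop on two separate days. If donors still differ, use a paired design with Candida and vehicle controls for each, sized from all seven donors.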